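Anyone buying astrocyte isolation beads would assume that whatever sticks is an astrocyte. Yet I read that ACSA-2 beads also collect many myelin-lineage cells from young mouse forebrain, probably through a shared antigen, so their transcripts get attributed to astrocytes. My general note is that a marker's reputation covers only the circumstances in which it was examined.

Now for my own protocol.

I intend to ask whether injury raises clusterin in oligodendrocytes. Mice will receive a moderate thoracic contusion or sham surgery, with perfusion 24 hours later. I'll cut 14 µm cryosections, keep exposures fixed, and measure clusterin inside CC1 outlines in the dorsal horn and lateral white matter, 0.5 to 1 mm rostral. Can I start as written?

My outlines select cells on one antigen, just as the beads do, and changed tissue may offer that antigen on other cells. Here those are neurons, whose clusterin I would be booking as an oligodendrocyte increase.

I need to revise first. Grey matter neurons this close to a contusion can turn CC1-positive within a day, though the evidence is only qualitative. Sham grey matter and injured white matter still stain appropriately, so neither vouches for my injured dorsal horn. The bead users deplete their contaminant, but I must separate mine during analysis. I'll keep the two regions apart, measure CC1 overlap with NeuN, and retain a dorsal horn outline only if its nucleus contains SOX10.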